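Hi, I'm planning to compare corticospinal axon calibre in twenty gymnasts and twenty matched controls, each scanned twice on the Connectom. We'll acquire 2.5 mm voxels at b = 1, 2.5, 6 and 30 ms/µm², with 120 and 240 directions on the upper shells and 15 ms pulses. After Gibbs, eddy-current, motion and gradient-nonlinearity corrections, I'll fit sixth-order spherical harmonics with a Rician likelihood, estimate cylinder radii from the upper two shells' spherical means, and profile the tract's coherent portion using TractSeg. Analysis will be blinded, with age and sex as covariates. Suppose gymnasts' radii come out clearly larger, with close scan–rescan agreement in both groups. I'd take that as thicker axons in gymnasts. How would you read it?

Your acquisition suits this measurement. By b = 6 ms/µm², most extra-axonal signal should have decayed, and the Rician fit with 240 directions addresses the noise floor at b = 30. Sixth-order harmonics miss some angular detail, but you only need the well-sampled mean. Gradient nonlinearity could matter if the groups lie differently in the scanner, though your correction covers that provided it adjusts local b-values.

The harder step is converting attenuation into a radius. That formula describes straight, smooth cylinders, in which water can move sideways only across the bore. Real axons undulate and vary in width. They also share the voxel with glia, whose thick processes can trap water and resemble wide cylinders. Because the estimate heavily weights large radii, a little of that signal could matter. All these features would still be there at the second scan, so repeatability shows only precision.

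Can you test the model with what you are already acquiring? Your harmonic fit also supplies the spherical variance, the size of the second-order terms, which should be measurable in the tract's coherent portion. Its decay between the upper shells gives another radius. A single axonal compartment requires that radius to match the one from the mean, whereas extra signal with a different angular pattern would tend to separate them. Neither is purely axonal, since glial processes can contribute to both.

I wouldn't conclude thicker axons yet. Compute both radii from segment-averaged signals, taking parallel diffusivity from the shells up to b = 6, and compare their paired differences with scan–rescan scatter in each group. If they disagree beyond what noise and plausible diffusivities explain, report effective MR radii and leave the cause open. If they agree and both are larger in gymnasts, your reading gains support, though not proof.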